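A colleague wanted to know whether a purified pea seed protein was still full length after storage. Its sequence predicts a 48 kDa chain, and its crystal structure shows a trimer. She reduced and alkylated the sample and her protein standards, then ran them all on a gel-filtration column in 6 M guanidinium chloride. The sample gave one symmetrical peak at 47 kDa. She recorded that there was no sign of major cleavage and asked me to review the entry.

Her reading is sound, and the ordinary calibration is the right analysis.

Column masses become misleading when they are used to count subunits in a folded assembly. Under those conditions, shape affects elution, dilution can pull subunits apart, and one cysteine peculiar to a strain can support a different oligomer. A hexamer may then look like the tetramer in a database. Such a claim needs a sequence comparison, a redox check and shape-independent masses at several concentrations.

Here, both sample and standards were reduced, alkylated and run in 6 M guanidinium chloride. The chains are unfolded and separate, and their cysteines are blocked. There is no assembly left to dissociate and no compact fold to distinguish the sample from the standards. All behave approximately as random coils, whose size rises predictably with chain length. The crystal's trimer has no bearing on this run.

I would finish the review in the usual way. First, calculate Kav = (Ve − V0)/(Vt − V0) for each standard, where Ve is its elution volume, V0 is the void volume and Vt is the total column volume. Second, plot Kav against the logarithm of chain mass, using subunit masses for any standards that are normally oligomeric. Third, confirm that the sample falls within the linear range and read its mass from the line. Finally, look along the trace for later peaks or a trailing shoulder, which could indicate fragments.

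Her 47 kDa value agrees with 48 kDa within the precision of the column, and the single symmetrical peak gives no evidence of large fragments. The run would not detect the loss of a few terminal residues, but she claimed only the absence of major cleavage.

The entry can be signed off as an apparent chain mass of about 47 kDa under reducing, denaturing conditions. Her question calls for no native mass measurements or dilution series.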